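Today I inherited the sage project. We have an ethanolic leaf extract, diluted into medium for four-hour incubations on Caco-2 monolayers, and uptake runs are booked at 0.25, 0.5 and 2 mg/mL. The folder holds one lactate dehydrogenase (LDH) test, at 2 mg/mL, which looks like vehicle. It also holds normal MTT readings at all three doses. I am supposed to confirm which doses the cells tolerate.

Ordinarily I would let the clean top dose vouch for the others, but that assumes exposure rises with the amount added. Damaging constituents might precipitate at 2 mg/mL yet stay available at 0.25. MTT cannot settle this, as it can remain high for hours in leaking cells.

So I need LDH at the real doses, within one twofold series from about 0.03 to 2 mg/mL. I will dilute in ethanol, transfer equal volumes into medium, and include vehicle and fully lysed wells. At four hours, I will plot 100 × (treated − vehicle) / (lysed − vehicle). Only tested doses below the first result over 10% qualify, however good higher ones look. If the bottom dose fails, I will extend downward.

I will also spin cell-free mixtures briefly and gently, calculating 100 × (before − after) / before from absorbance at 370 nm. Growing losses would indicate precipitation. Lysate mixed with extract will reveal assay suppression, and medium from the uptake wells will get a final LDH reading.

Such reversals are thinly documented, so sage may prove quite ordinary.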